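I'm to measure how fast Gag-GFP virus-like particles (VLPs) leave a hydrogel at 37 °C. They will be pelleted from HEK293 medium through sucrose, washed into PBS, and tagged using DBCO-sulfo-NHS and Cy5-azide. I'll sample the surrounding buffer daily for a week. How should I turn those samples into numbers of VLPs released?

Most people would worry about buffer amines quenching the NHS ester, but PBS has none.

What bothers me is following one ingredient with a tag that attaches to many. Everything tagged joins the total and gets mistaken for that ingredient. Seaweed chemists meet this when they weigh a calcium precipitate as alginate, although it contains other polysaccharides.

My pellet will include extracellular vesicles, so a Cy5 curve could show release while the VLPs remained trapped.

Budding from the same cells doesn't make them label alike. The outnumbered vesicles can carry virtually all the Cy5, with only some 5% of VLPs detectably tagged. Before casting gels, I'll label matched mock-transfection vesicles to see whether they account for the signal, and image the stock for GFP and Cy5 overlap. If both implicate vesicles, I'll drop Cy5 and count released VLPs by fluorescence nanoparticle tracking of their GFP.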